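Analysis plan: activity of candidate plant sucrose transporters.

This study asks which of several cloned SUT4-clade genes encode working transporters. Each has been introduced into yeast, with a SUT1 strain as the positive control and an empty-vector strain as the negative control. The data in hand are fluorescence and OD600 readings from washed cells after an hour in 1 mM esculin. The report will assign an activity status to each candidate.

Candidates at background in the existing data will be classed as unresolved. At 1 mM, a low-affinity transporter may be so sparsely occupied that it matches the empty vector despite being functional. The high-affinity SUT1 control cannot exclude this.

Activity will instead be assessed at 8 mM esculin in 25 mM citrate, pH 5, after 60 minutes at 30 °C and two washes. Net uptake will be fluorescence/OD600 minus the same ratio for identically treated empty-vector cells.

These conditions rest on limited work with potato SUT4, and other laboratories' results are mixed. We will therefore also compare 1, 2, 4 and 8 mM, verifying solubility and including the empty vector at each, and adopt a concentration that separates the strains reproducibly.

A candidate will be called active if it exceeds background and 20 mM sucrose reduces its uptake clearly more than glucose or sorbitol does. Partial inhibition will suffice.

Remaining negatives will be tested with radiolabelled sucrose and examined for plasma membrane localization before any is reported as inactive.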